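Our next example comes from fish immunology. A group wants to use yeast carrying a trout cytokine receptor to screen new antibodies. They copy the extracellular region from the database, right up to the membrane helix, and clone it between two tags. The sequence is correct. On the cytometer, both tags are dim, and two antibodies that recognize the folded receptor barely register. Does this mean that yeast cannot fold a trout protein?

It is too early to say. "Extracellular" describes topology and can include residues beyond the fold. A short hydrophobic stretch beside the membrane, like a leftover native signal peptide, can dim both tags and nearly erase conformational binding, probably by trapping the fusion inside the cell. So inspect both ends, and build versions with and without each suspect segment, keeping structural cysteines and needed epitopes. Induce three times, divide each geometric mean signal by the trimmed version's, and keep the best construct. The evidence comes from one protein, so measure the effect yourself.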